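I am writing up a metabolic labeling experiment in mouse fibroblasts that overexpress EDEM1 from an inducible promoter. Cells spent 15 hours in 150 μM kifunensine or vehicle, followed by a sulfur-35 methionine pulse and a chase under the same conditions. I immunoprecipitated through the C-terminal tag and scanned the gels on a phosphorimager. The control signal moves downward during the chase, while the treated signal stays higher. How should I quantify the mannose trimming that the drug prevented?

Labeled bands move during a chase whenever processing changes the protein's mobility, and two slow processes lighten EDEM1. Mannosidases remove 162 Da per residue, or 0.8–3.2 kDa if five glycans each lose one to four. Signal cleavage removes roughly 2–4 kDa and converts a membrane-anchored form into a soluble one. Your tag recovers both forms, and the scan cannot distinguish these similarly sized losses.

After lengthy kifunensine treatment, EDEM1 can lag behind its control even with the N-glycans gone. Counting the entire separation as blocked trimming could therefore overstate it.

1. Start with the decisive control. At each chase time, denature both immunoprecipitates and incubate half of each with PNGase F. Resolve the four samples together, with the digested pair side by side, and check that no partly digested species remain.
2. Calculate the treated-minus-control difference in apparent mass for each pair. The undigested difference minus the digested difference is your approximate glycan effect, which you can plot against time. If the digested lanes match, N-glycans account for the shift and you can stop.
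3. If they differ, look for membrane anchoring. Hold microsomes on ice for 30 minutes in 0.1 M sodium carbonate, pH 11.5, and ultracentrifuge them through a sucrose cushion. Confirm that calreticulin is extracted and calnexin sediments. Signal retention should raise the fraction of labeled EDEM1 in the treated pellet.
4. Because aggregates sediment too, check a separate aliquot for solubility in 1% Triton X-100.
5. Purify protein from parallel unlabeled cultures and look for the uncleaved N terminus by mass spectrometry.

Until you have that confirmation, report a residual gap as unexplained by mannose, with delayed cleavage as one candidate and another modification still possible. Mannose may well be retained at the same time. Little is known about this behavior beyond overexpressed EDEM1 at high doses and long exposures, so include the digest again if you shorten the pretreatment.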